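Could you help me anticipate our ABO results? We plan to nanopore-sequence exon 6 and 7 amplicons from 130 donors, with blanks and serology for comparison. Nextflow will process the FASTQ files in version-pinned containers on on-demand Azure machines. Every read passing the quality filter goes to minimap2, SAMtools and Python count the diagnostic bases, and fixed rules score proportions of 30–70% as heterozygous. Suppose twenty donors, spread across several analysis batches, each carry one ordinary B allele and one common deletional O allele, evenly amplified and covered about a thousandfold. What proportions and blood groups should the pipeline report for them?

I'll start with what allele counting relies on: a diploid source, evenly represented alleles and reads that align about equally well. These donors fit that description. At a thousand reads, sampling gives a standard deviation of roughly 1.6 percentage points, so only a sizeable systematic bias could push 50% outside the 30–70% window.

My first concern is that simple counting works best on accurate reads and substitutions, whereas these are nanopore reads and the common O allele is a single-base deletion, c.261delG. Nanopore indel errors are worst in long homopolymers, however, and this G is not within one. I would expect errors to shift the proportion by several points, well short of the twenty needed. The script does have to count gaps and match its reference, since against an O-type reference such as GRCh38 the intact allele appears as an insertion. That is an ordinary setup detail that the serology comparison would expose.

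I also wonder whether different machines or repeated runs could change the calls. The software is pinned, the input is already basecalled, all passing reads are used without random subsampling, and the rules are fixed. Threading might reorder the output, but that does not alter base counts. Even a few differently placed reads would shift proportions by tenths of a point, while a changed call would take about two hundred reads.

I therefore expect all twenty donors to show about 50% deletion at c.261 in exon 6 and about 50% B-specific bases at c.526, c.703, c.796 and c.803 in exon 7, mostly within roughly 40–60%. If c.297 is counted, it may approach 100% G in some donors, because one common O subtype shares that base with B. The pipeline should report genotype B/O and blood group B for all twenty, regardless of batch and in agreement with serology.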